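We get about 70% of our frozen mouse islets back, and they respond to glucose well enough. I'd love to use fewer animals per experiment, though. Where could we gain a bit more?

Your best bet is gentler handling around the thaw, particularly DMSO removal. Recovery of 70% is already respectable, but reaching 80% would mean about one mouse fewer in eight.

First, count one batch before freezing, straight after thawing, after washing and at 24 hours. Missing islets suggest handling losses, fragmentation during washing suggests osmotic damage, and overnight disintegration points to freezing injury or poor starting condition. Then try these in order, skipping any you already do:

1. Remove DMSO gradually. Thaw quickly at 37°C until the ice just disappears, hold in 0.75 M sucrose on ice for 30 minutes, then dilute stepwise over about 20 minutes to limit swelling.
2. Cut transfer losses. Pre-wet tubes and wide-bore tips with medium containing serum or BSA, rinse each vial twice, and check discarded washes under the microscope.
3. Control ice formation. Load DMSO stepwise to 1.5 to 2 M, seed at about −7°C, and cool at 0.25 to 0.3°C per minute to −40°C before transferring to nitrogen. Seeding prevents damaging supercooling.
4. Freeze healthier islets. Rest them overnight after isolation and avoid overdigestion. Large islets survive less well, so use those above about 200 µm fresh where your design allows.
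5. Allow 24 to 48 hours of recovery in RPMI with 10% FBS, spread thinly in non-treated dishes so that they neither attach nor clump.

Test changes on split batches, comparing islet equivalents and glucose-stimulated secretion at the same time after thawing.

If recovery will not budge, you may save more animals on either side of the freeze. Complete pancreas inflation through the bile duct and a titrated collagenase lot should give roughly 150 to 250 islets per adult mouse, depending on strain. Static secretion assays often need only five size-matched islets per well with a sensitive ELISA, and running low then high glucose on the same islets halves the number needed compared with separate wells. Keep donors separate where you can, since the mouse remains your biological replicate.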